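Identical conditions favor whichever candidate happens to be most at home in them. Keep fruit flies in sealed wells, changed weekly, and some strains die early, probably from accidents with condensation. Other strains cope, so tolerance of the housing passes for slower ageing.

Or take indole, which can shield Pseudomonas bacteria from an antibiotic. A mutant may need a different dose, so at the normal strain's dose it seems unprotected, and its missing gene seems essential. Both times, we mistake a response to our setup for a fixed trait.

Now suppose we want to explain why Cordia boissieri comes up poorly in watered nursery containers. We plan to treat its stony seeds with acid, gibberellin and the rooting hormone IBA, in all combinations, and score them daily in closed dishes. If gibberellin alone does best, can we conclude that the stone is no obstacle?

Our treatments are the strains, and our dish is the sealed well or the lone dose. It holds hormone against the seed, which may conceal a barrier that matters once water drains past. That explanation is untested, but in this species the order does flip outdoors: gibberellin alone fails and the triple treatment succeeds. We would have acquitted the stone too soon.

Keep acid and IBA in play, however bad they look. Sow untreated seed, each single treatment, acid plus gibberellin, and all three in normally watered containers, about 70 seeds each, and count live seedlings for at least two months.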